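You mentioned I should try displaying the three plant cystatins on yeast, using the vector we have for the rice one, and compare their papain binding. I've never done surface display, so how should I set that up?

Start by cloning all three like the rice cystatin, without signal peptides, and compare papain titrations by flow cytometry. I'm assuming a galactose-inducible Aga2p vector with TRP1 and a C-terminal myc tag, so check your map.

1. Transform EBY100 and select without tryptophan. Include rice as the positive control and an unrelated displayed protein as the negative.
2. Grow overnight in SD-CAA at 30 °C, then induce in SG-CAA from an OD600 of 0.5 to 1 for about 24 hours at 20 °C.
3. Activate papain with reductant, block its catalytic cysteine with iodoacetamide, desalt and biotinylate it. Active papain can strip the yeast surface, and bulkier blockers like E-64 can hinder cystatin binding.
4. Incubate 100,000 cells with 0.01 to 300 nM papain in PBS with 0.1% BSA for three hours. Increase volumes at low concentrations to keep papain in tenfold excess, and confirm equilibrium with a longer incubation.
5. Wash cold, then stain on ice with streptavidin-PE and fluorescent anti-myc.
6. Fit median PE signal from myc-positive cells against concentration, using three independent inductions. A nondisplaying population is normal.

Pilot the rice construct while you clone, to test the labeled papain. Then check that each new fusion binds before titrating. The cystatin N-terminus contacts papain, so a fusion that suits rice might inactivate another cystatin despite good myc staining. If one binds poorly, move Aga2p to its other end and test the untagged protein before calling it a weak binder.

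Blocking papain can also shift affinities, so if the ranking is close or you care about inhibition itself, measure Ki with soluble cystatins and active papain.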